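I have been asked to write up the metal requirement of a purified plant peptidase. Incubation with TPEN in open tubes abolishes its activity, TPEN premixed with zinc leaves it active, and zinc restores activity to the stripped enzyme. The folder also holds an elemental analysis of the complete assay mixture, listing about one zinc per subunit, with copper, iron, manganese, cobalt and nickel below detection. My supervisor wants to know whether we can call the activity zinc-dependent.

My first thought is whether the zinc control could be hiding another metal. In aerated cells it could, because TPEN can pull Cu(I) from tight binding sites and hold it as Cu(II), and filling the chelator with zinc prevents that as well. For a cell experiment I would want PSP-2, a permeant Cu(I)-selective chelator, and its copper-loaded form running beside TPEN.

These tubes certainly contain oxygen. But that route needs copper to remove, and the elemental analysis finds none in the whole mixture. It also disposes of iron and manganese. Zinc is present at the amount I would expect for one site per subunit, so a copper chelator would have nothing to test.

I will read the controls in the ordinary way. The inactive zinc-loaded chelator tells me that inhibition needs an empty binding site, and reactivation tells me that stripping has not simply ruined the protein. I will plot activity relative to vehicle for each condition, include the metal content, and report that this preparation requires zinc.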